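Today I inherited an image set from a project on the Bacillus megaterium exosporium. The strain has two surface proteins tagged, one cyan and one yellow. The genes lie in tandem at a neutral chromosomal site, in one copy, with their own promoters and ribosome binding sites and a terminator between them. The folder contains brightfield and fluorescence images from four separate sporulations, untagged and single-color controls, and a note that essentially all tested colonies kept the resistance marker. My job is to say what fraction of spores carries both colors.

My first question is whether the way the genes are carried could distort the answer. With replicating plasmids it could. A sizable share of spores may stay dark even when over 99% keep the marker, and two plasmids give a mixture of double, single and absent labels. I would then want an integrated strain before making anything of the proportions.

The construct description settles that question. Both fusions sit together in the chromosome in single copy, so there is no plasmid-associated dark fraction to investigate. I can do an ordinary count on the images I have.

I will start by outlining a few hundred spores from each sporulation in brightfield, with the color channels hidden. That keeps brightness from influencing which spores I choose.

Next I will set a threshold for each channel from the untagged spores, at matching exposures, and use the single-color controls to check for bleed-through. Modest signal would be normal for one gene copy.

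Then I will assign each outlined spore to one of four groups: both colors, cyan alone, yellow alone or neither. The requested fraction is p = spores with both colors / n, where n includes all four groups. Its standard error is sqrt(p(1 − p)/n).

I will calculate this separately for the four sporulations and show their mean and spread, since batches may differ by more than counting error. Caps, rings and other patterns will go in a second table covering only labeled spores.

I would guess that each color will mark upward of 90% of spores. That rule of thumb comes from a narrow set of exosporium proteins in one species, so my counts will decide what I report. The resistance note can go in the strain description. Nothing here calls for new cloning, and I can begin scoring this afternoon.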